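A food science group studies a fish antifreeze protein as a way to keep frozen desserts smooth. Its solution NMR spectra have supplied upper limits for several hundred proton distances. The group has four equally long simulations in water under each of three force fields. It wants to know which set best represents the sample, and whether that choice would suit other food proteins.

Begin with the sample tube. Every molecule contributes to a cross-peak, so the signal follows a population average of r^−p, where r is the proton separation. For simulations, p = 3 suits windows up to roughly the tumbling time, while p = 6 suits far longer windows.

Run i therefore contributes sᵢ, its time average of r^−p. Signals add, so four equal runs imply the distance R = [(s₁ + s₂ + s₃ + s₄)/4]^(−1/p). Only this distance corresponds to the measurement. The score is consequently max(0, R − limit), averaged across all restraints. Applying limits run by run would count a contact as missing even when other runs supply enough signal.

Each limit also depends on someone having identified the right protons. A mistake can spoil many restraints at one residue, so examine the biggest violations, make defensible corrections for all three force fields, and report both versions.

Finally, each score contains a contribution peculiar to the protein, which no amount of repetition averages away. Extending the choice to other proteins requires dozens of them, several potentially conflicting metrics, and a mixed-effects model treating protein as random and force field as fixed.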